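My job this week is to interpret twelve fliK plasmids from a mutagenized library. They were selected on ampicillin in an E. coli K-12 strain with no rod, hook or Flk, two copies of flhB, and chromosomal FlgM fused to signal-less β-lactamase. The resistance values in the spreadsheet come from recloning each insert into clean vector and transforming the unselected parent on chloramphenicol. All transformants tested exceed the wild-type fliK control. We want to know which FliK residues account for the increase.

I would worry about host mutations if these values came from the original survivors. With the common flhB class masked, spontaneous survivors can be secY mutants that let the reporter through Sec, or pore mutants that allow switching without a hook. But these values come from recloned inserts in fresh cells that were never selected on ampicillin. Any chromosomal secY or fliPQR mutation stayed behind, and the phenotype follows the insert in every transformant. I can go ahead with ordinary allele analysis.

First, I will sequence each insert completely, including its ribosome-binding region, and align it with the starting gene. I will group identical inserts, since they may be siblings from the library.

Second, I will separate the changes wherever an insert carries more than one. I will build each substitution singly in the wild-type plasmid. If none reproduces the phenotype alone, I will try combinations.

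Third, I will transform the rebuilt plasmids into the same parent and measure ampicillin minimum inhibitory concentrations on three independent transformants apiece. The inoculum, induction and incubation time will be the same throughout, and every run will include empty vector and wild-type fliK. I will repeat any difference of just one twofold dilution before relying on it.

Fourth, I will check FliK abundance by immunoblot, because a variant that accumulates to a different level needs a different explanation from one that behaves differently at the normal level. The blot will also show any truncated products.

Finally, I will map the causal changes onto FliK, noting whether they fall in the amino-terminal region or in the carboxy-terminal domain that acts on FlhB. My report will list each change with its resistance and protein level. I have no reason to sequence the original hosts or sort them by export route, because they contributed nothing to these measurements.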